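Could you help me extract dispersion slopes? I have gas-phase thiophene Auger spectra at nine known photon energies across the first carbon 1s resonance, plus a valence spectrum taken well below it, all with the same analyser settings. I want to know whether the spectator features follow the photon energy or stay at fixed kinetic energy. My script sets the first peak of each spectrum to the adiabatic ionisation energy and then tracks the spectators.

Change the script's reference before fitting slopes. Nuclear motion in the core-excited state can bury the origin, so your first peak may be vibrationally excited. Kinetic energies would then be too high by one to a few tenths of an eV. Because that error varies with photon energy, it goes straight into your slopes.

1. Calibrate the below-resonance spectrum on its adiabatic origin.
2. At all nine energies, overlay each isolated one-hole band on its direct counterpart at matched resolution, letting height and offset vary.
3. Choose the band whose shape changes least and whose peak stays measurable, even if it is broad. This choice matters most.
4. Read that peak's binding energy, BE_ref, from the direct spectrum.
5. Measure its position KE_ref in each resonant spectrum and add Δ = (hν − BE_ref) − KE_ref to the axis.

Plot Δ against photon energy. If it follows the absorption profile, suspect a moving reference. Should no band prove stable, take Δ from your below-resonance spectrum. Then fit the corrected spectator energies against hν.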